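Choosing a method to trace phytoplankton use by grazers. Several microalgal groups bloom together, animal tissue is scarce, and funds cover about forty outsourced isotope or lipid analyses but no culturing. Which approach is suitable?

I would use fatty acid profiling. It needs only a few milligrams of dry tissue, and published culture profiles distinguish diatoms, dinoflagellates and green algae reasonably well. Bulk isotopes rarely separate algae blooming together.

Allocate about 28 analyses to grazers, eight to size-fractionated seston and four to blanks and replicates. Clear the animals' guts, pool small individuals and store at −80 °C. Request full profiles, confirm the minimum mass, and keep Lugol's samples to see what was blooming.

Treat the results as relative use, because grazers modify and selectively retain fatty acids. Essential amino acid δ13C is better for separating algal from bacterial or terrestrial sources, but costs more and is less established among microalgae. If you need genera, consider gut metabarcoding, which shows recent ingestion.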